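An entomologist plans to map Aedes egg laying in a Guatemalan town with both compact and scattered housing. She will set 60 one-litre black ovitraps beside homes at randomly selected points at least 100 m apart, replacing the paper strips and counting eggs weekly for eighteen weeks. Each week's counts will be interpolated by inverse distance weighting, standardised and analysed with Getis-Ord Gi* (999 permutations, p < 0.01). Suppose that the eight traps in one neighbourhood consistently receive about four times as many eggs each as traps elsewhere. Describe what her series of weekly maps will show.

Let's start with the size of the signal. If we call the ordinary trap count one unit, we have 52 traps at one and eight at four, giving a town mean of 1.4. The neighbourhood sits at nearly three times that mean, supported by eight adjacent traps. Weekly standardisation preserves this contrast while removing town-wide rises and falls in egg laying.

Could clumped housing create a hot spot simply by bunching the traps together? That would matter if we were mapping the density of positive traps or summing eggs per unit area. But inverse distance weighting takes a weighted average, so ten nearby traps with ordinary counts still give an ordinary value. Gi* then asks whether local values are high relative to the overall mean, allowing for the number of neighbours. Layout affects how sharply we can draw a boundary, but it cannot manufacture a fourfold difference in eggs per trap.

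We should also consider what interpolation does to the p-values. Adjacent grid cells share the same underlying traps, whereas permutation treats them as exchangeable, so significance will be overstated. Egg counts are patchy, and one unusually productive trap can become a small significant patch, especially where traps are sparse. To obscure the real pattern, however, such patches would have to rival an eight-trap cluster week after week, which chance fluctuations are unlikely to do. Running Gi* on the 60 trap values would help check any secondary patch.

We should therefore see a hot spot over that neighbourhood in most or all of the eighteen weeks, with edges that shift somewhat and perhaps a weaker showing when eggs are scarce. Elsewhere we will see non-significant areas, some cold spots because the background lies below the mean, and occasional short-lived hot patches that deserve little weight. The persistent hot spot will reflect real egg laying.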